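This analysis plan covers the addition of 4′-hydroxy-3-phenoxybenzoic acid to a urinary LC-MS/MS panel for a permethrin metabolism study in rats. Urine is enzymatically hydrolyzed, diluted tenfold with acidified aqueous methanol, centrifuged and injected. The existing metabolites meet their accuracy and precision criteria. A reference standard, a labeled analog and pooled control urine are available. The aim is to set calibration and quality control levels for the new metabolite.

Levels will be set by the usual procedure. This metabolite can be almost entirely lost on Oasis HLB with an acidic wash and ethyl acetate elution, which would call for comparing sorbents first. Here the diluted urine is injected without passing through an extraction cartridge, so that loss cannot arise and no comparison is needed. We will prepare matrix-matched calibrators across the expected range, add the labeled analog, and run low, middle and high controls. Routine checks of accuracy, precision and ion suppression will establish the quantification limit.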